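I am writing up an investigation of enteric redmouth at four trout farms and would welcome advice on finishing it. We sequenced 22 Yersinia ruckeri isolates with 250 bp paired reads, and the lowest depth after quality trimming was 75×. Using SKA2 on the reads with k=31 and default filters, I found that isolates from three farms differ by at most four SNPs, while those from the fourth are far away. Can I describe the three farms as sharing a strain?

A quick run can make a cluster look tighter than it is when the reads are shallow, around 20× for example, because the default count filter of 5 then deletes many k-mers carrying real SNPs. Your minimum of 75× rules that explanation out. Multiplying by (250−31+1)/250 puts k-mer coverage at up to 66, so true k-mers will very rarely fall below five copies. Keep the distances you have and finish in the normal way.

First, apply `ska nk` to the existing file as routine quality control. Every sample should have a split k-mer total reasonably close to the genome length, which is a little under 4 Mb. Investigate any marked outlier, particularly a high one that might indicate a mixed culture.

Second, review the missing sites in your distance output. Members of the cluster should share nearly all their sequence, apart from any mobile elements.

Third, export an alignment with `ska align` and infer a tree. Adding unrelated isolates of the same lineage will help readers judge how distinctive your cluster is, since this species is quite clonal in farmed trout.

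Fourth, set the tree beside the sampling dates, fingerling deliveries and transport records. Close genomes alone cannot distinguish spread between farms from a common hatchery, and they do not establish direction.

Fifth, state in the methods that you used k=31, a minimum count of 5 and depths of at least 75×. Mention that the approach overlooks SNPs in repeated regions and variants lying within 15 bases of each other, which is true at any coverage.

Provided those routine checks are clean, you can say that the three farms share a closely related strain, with no more than four detected SNPs between isolates, and that the fourth farm's isolates are distinct. You do not need to rebuild or sequence further.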